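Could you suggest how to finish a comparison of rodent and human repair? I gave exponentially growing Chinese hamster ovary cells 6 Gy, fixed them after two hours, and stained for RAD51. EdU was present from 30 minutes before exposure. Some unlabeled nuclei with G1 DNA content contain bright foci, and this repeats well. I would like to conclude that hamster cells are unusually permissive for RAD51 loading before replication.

First establish that those cells were in G1 when you irradiated them. The G2 checkpoint can leak, and cells already in mitosis may finish dividing. Their daughters inherit damage, have G1 DNA content, and are unlabeled because replication ended before you added EdU. Repeating the experiment simply reproduces them.

Titrate nocodazole, beginning around 50 ng/mL, to the lowest level at which unirradiated cultures collect mitoses with no anaphases or telophases. Then run 0 and 6 Gy with either drug or solvent. Add these an hour before exposure and maintain them until fixation, including through medium changes.

Count roughly 200 EdU-negative G1 nuclei per group in three independent runs. Reject mitotic cells and those with doubled DNA content, which may have slipped out of arrest. Subtract the corresponding unirradiated positive fraction from each irradiated one.

A response that persists under the block supports loading in G1. One that disappears probably came through division, provided drug-treated S/G2 cells still make foci. Apply the same control to your human cells before comparing species.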